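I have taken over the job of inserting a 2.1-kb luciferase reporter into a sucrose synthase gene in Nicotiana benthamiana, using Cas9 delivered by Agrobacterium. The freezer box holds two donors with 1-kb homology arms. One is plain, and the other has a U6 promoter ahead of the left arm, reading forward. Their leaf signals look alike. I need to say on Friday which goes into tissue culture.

Neither should go yet, because the plain donor could leave me without stable lines, and U6 has only been tried in one placement. A promoter that does nothing on the left can help severalfold on the right, even with an insert this long. I'll build a matched donor with U6 outside the right arm, reading backward. Then I'll infiltrate all three in at least three independent experiments, divide each day-two signal by the plain donor's, and advance the best. Evidence on which end wins is thin, so my own locus must decide.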